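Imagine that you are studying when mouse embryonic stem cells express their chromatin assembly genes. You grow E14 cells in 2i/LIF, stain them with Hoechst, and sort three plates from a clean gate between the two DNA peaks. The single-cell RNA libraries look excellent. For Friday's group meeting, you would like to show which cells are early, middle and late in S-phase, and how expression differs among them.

A rushed analysis would probably announce that most of your cells are in G1 and that the sort failed. You might then throw away perfectly good data.

Why? Seurat's CellCycleScoring says G1 whenever its S and G2/M scores both fall below zero. It needs no positive evidence. You might picture two coin tosses and predict a quarter G1, but these scores need not center on zero. They are measured against coarsely matched control genes, and in cells like yours both can be negative more than half the time. Expect the scattered S calls to be early S and the G2/M calls to be late S.

The human tumor origin of the markers is the suspected cause, although the evidence is too narrow to separate species from cell type. Converting gene symbols fixes neither, and another line's progression markers are unlikely to serve you well.

So on Friday, use Hoechst intensity if you recorded it. Then let each cell's DNA tell you its stage. Sort more cells across S, along with G1 controls. Lyse them individually with carboxylic acid magnetic beads, which hold the chromatin while the supernatant goes to full-length RNA-seq. Amplify the DNA and obtain about four million reads per cell. Count in 40–80 kb bins, or wider ones if coverage is thin, correct against G1, and call replicated bins with a two-state hidden Markov model.

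Here is the formula to remember: the replication score equals 100 times replicated bins divided by analyzed bins. Leave out X, abnormal chromosomes and blacklisted regions, and keep cells between 10 and 90%, because the extremes look alike.

Next, model each gene's log expression against that score with a generalized additive model. Accept genes at a false discovery rate of 0.05 that reach 1 TPM in at least a fifth of cells. Make a diffusion map from them and verify that it tracks replication. Finally, look for rising Plk1 along the trajectory in independent E14 data. This ordering applies only within S-phase.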